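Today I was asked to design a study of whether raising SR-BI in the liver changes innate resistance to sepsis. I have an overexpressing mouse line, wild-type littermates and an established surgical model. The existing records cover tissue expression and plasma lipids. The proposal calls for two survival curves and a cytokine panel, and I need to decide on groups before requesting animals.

Two curves would leave me unable to separate an immune effect from a hormone shortage. The adrenals get their stored cholesterol from HDL, and liver overexpression can strip those stores even when the glands barely express the transgene.

I will start with cortical Oil Red O staining, at rest and 24 hours after surgery. I also need septic corticosterone in both genotypes, because a response can rise and still be inadequate.

Above all, I must request enough animals for steroid and vehicle arms in each genotype. That means roughly 15 to 20 per arm for a large rescue, and more for an interaction test. I will give 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously right after surgery, then half doses daily for four days.

Each genotype's vehicle arm will be its reference, since steroids might erase the difference by killing more controls. A benefit that matches lipid and hormone deficits would implicate the adrenals, while no benefit would send me elsewhere. The evidence is narrow and comes from males, so my line needs its own test.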